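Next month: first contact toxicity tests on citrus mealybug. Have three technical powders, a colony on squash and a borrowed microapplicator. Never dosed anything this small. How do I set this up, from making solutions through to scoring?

I'd dose young adult females topically in acetone, starting with a range finder.

1. Make 10 mg/mL stocks in a fume hood, correcting for purity and checking that each powder dissolves. Refrigerate in tightly capped amber glass.
2. Prepare fresh tenfold dilutions from 1,000 to 0.1 µg/mL, and test ten insects at each. Include 0.01% Tween-80 (a 1% v/v stock diluted hundredfold) in every dose and control. Without surfactant, a fully dissolved lipophilic compound can look inactive, probably through poor spreading and uptake on wax. The benefit in mealybugs is uncertain, so also try a middle dose and control without it.
3. Choose similarly sized females without egg sacs. Nudge them with a fine brush until they withdraw their mouthparts, since pulling injures them.
4. Under a dissecting microscope, put 0.2 µL on each insect's back, leaving the wax intact. They need no anaesthesia. Dose controls first, then work upwards, rinsing between compounds.
5. Hold ten per ventilated, tightly closed dish on untreated citrus leaf over 1.5% agar, at 25 °C.
6. Score at 24, 48 and 72 hours, counting those with no leg movement when prodded as dead.
7. Run five or six doses spanning 10 to 90% kill, with 30 insects each, on three separate days. Repeat runs with control mortality above 10%, and fit a probit LD50 in ng per insect (0.2 µL of 100 µg/mL is 20 ng). Report the carrier with it.

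Practise with the acetone and Tween beforehand until survival reliably exceeds 90%. For nymphs, or if droplets prove awkward, use dipped leaves. Growth regulators need nymphs followed through a moult.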